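Chemicals that preserve tissue can also reshape it, sparing one structure while erasing another. In fruit flies, certain nerve endings keep their overall outline after fixation but lose their fine protrusions, probably because thin membranes are poorly stabilised. Counts fall, real differences between groups may disappear, and dissecting more flies cannot bring them back.

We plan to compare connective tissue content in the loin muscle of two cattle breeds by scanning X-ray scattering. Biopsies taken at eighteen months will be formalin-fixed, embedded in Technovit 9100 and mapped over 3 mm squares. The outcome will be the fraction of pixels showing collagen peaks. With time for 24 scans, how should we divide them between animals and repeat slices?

Every replicate depends on a feature surviving one preparation, and whatever that chemistry erases, it erases in all of them. Collagen-positive pixels correspond to the fly's protrusions: both breeds could score zero in intact-looking slices and be declared alike.

Unlike the fly case, however, fragility does not identify the casualty. On limited evidence, Technovit 9100 can remove the peaks of sturdy collagen completely, by an unknown mechanism, while both myofilament peaks remain at about 1.4 times their native q.

Spend the first three scans on one biopsy, divided into unprocessed, ready-to-embed and embedded pieces. Sum the profiles along the fibre axis and look for collagen at q = 2πn/D, with D near 64–67 nm. If embedding removes it, use formalin alone. Only then allocate the remaining scans, favouring more animals over repeat slices.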